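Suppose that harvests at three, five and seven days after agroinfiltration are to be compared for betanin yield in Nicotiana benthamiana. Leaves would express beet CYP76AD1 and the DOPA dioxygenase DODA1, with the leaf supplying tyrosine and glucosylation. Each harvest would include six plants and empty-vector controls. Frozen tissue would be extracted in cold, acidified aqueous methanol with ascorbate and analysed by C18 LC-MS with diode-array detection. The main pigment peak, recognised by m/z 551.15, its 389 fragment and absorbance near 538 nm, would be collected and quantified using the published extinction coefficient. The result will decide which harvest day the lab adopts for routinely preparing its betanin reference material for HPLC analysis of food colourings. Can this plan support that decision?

The plan should identify the best harvest day if the collected peak is betanin and is measured comparably at each time. Six plants per harvest is reasonable for finding a difference large enough to matter in routine preparation. Cold, acidified extraction with ascorbate limits degradation, and empty-vector controls reveal leaf compounds unrelated to the introduced pathway. Any error in the extinction coefficient would scale all harvests equally, leaving their ranking intact.

That leaves the identity of the peak. Betanin would give m/z 551.15, a 389 fragment from loss of glucose, and absorbance near 538 nm. However, these features establish only a betanidin hexoside. Isobetanin shares them, although it normally separates on C18 and would be expected as the smaller companion peak. A more troublesome candidate is gomphrenin I, which carries glucose at the 6-O position instead of betanin's 5-O position. It has the same mass, the same fragment and a very similar absorbance maximum.

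The biosynthesis could settle this if it fixed the position of the sugar, but neither introduced enzyme does so. Beet uses position-selective glucosyltransferases, whereas this design leaves that step to whichever host enzymes accept the substrates. The product may well be betanin, but it could be the positional isomer or a mixture. Empty-vector leaves make neither, so they cannot distinguish these outcomes. Even good chromatographic separation would not say which isomer the main peak is without a known comparator.

The experiment could therefore yield a clean, reproducible time course for the wrong compound. That matters especially for a reference material, since its retention time would then be used to assign betanin in food samples. Fortunately, red beet provides a cheap source of known betanin and isobetanin, and the 6-O isomer is expected to elute later than betanin on C18.

As written, the plan can rank harvests for pigment yield but cannot yet support adopting one for betanin preparation. Before the full comparison, run a pilot leaf extract and authentic betanin or red beet extract, separately and co-injected, on a gradient that clearly resolves betanin from isobetanin. Then choose the harvest day by the yield of the peak that co-elutes with betanin, whether or not it is the largest.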